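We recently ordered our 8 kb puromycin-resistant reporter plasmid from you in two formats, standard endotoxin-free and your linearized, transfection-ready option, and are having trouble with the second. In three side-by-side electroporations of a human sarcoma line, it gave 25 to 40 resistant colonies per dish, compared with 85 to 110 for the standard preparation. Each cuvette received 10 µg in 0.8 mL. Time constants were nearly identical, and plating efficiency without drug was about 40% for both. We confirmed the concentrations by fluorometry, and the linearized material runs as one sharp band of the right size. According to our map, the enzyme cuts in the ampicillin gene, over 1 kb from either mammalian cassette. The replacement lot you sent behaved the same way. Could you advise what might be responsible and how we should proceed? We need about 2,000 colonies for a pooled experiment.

We recommend using the standard preparation for your pool. At your yields, 24 dishes should give at least 2,000 colonies, and 28 would leave a margin. Scale up the cuvettes under the same conditions. Circular plasmid can break within the reporter on integration, so check what fraction of colonies express it and increase accordingly.

With your controls and two matching lots, our leading suspect is the linear form itself. Linearization often helps stable integration, but in some electroporated sarcoma cells it may lower the yield, possibly because free ends expose the DNA to degradation before it integrates. That explanation is unproven. End treatment, damage during purification or carryover could also each escape detection on a gel, although we can't confirm any without reviewing the production records.

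To distinguish these, digest 40 µg of the standard preparation with the same enzyme, without phosphatase or gel extraction, alongside a no-enzyme control. Clean up both and some of our linearized material identically, then compare them with our material as supplied, scoring reporter expression at 48 hours and colonies.

If all linear samples stay low, another lot is unlikely to help, so keep to circular DNA or try another backbone enzyme. Should you need the linear format to help keep the reporter intact, allow about three times as many cuvettes and around 80 dishes. If cleanup rescues our material, carryover is responsible. If your digest performs well but ours stays low, suspect our DNA's ends or integrity, and use your own. Please send us both lot numbers so we can check their processing.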